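To measure how angiotensin II affects a fat-handling enzyme, physiologists culture pieces of rat visceral fat with the hormone. The enzyme's messenger RNA falls in tissue collected from fed animals midway through the light period. Tissue collected at lights-on or after fasting seems unresponsive, probably because a relay protein is scarce.

The general point is that a specimen arrives with a past. Identical handling during an assay does not undo what happened before collection.

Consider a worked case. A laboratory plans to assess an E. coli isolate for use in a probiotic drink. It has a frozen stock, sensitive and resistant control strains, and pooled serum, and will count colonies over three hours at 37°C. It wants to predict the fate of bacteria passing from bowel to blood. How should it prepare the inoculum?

Preparing the inoculum means choosing the specimen's past, and that choice can persist into the measurement. The growth medium stands where the rat's feeding schedule stood, and serum replaces the hormone. Defaulting to LB risks recording killing that gut-derived cells would escape. Unlike the rat's case, better timing is not the remedy, since taking rich broth to stationary phase cannot be assumed to reproduce the gut state.

The medium itself can reverse the verdict, although the mechanism is unknown. A probiotic that dies in serum after LB can multiply after M9 glucose, and bacteria fresh from mouse feces, on the little evidence available, behave like the M9 cultures.

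Grow the isolate and both controls in LB and in M9 with 0.4% glucose for 16–24 hours, matching growth phase. Wash twice, adjust to about 10⁶ CFU/mL, and add to nine volumes of serum without any recovery in broth. Judge safety on the highest survival. Where possible, and especially if the media disagree, test uncultured fecal bacteria from mice carrying only that isolate.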